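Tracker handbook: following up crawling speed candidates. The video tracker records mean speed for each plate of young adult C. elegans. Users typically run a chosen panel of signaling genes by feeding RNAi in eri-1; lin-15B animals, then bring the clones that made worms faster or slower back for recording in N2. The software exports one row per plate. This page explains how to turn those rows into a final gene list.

The first strain responds to RNAi in neurons, whereas N2 neurons largely resist it, and speed can move either way. The same clone may therefore do something different in N2. Expect many smaller effects, but allow for a few strong opposite ones.

1. Record both strains in one session at matched stages, so that day and age cannot pose as strain differences.
2. Compute log2(clone speed / same-strain empty-vector speed), because baseline speeds differ.
3. Use two-sided tests and never filter on agreement with the first run. That filter throws out real reversals along with noise.
4. Label clones retained, weakened, unresolved or reversed. Reserve the last label for confidence intervals on opposite sides of zero, and repeat those clones independently, since scatter near zero also changes signs.
5. Watch their videos, because arrested or sick animals move differently for indirect reasons.
6. Feed the sensitized strain each reversed clone diluted with empty-vector bacteria. If milder knockdown gives the N2 direction, depth is the likely cause. If it does not, compare neuronal with non-neuronal knockdown. Both explanations are only plausible until tested.
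7. Examine a mutant before listing the gene as promoting or limiting movement, since either strain alone could mislead.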